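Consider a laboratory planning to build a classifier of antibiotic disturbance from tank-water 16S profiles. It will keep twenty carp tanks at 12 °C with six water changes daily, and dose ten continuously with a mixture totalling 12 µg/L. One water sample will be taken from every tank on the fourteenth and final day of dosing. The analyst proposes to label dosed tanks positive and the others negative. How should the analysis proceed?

Two weeks of mixed antibiotics at roughly 3–13 µg/L shifts the water community in cool, rapidly flushed carp tanks, with treatment explaining about 40% of the variation by the end. Dosing records become a poor guide to the water's state on either side of that point. A low-dose shift can take the full fortnight to become clear, and a week of washout leaves water hard to distinguish from controls.

Here every sample comes from the final day of a two-week exposure within that range. There are no early or washout samples, so dosing history and the state of the water agree. The ordinary analysis applies.

1. Label the ten dosed tanks positive and the ten controls negative. Record the dose and sampling day with each profile.
2. Process both groups together, spreading them across extraction batches and sequencing runs so that treatment is not confounded with handling.
3. Bring the profiles to equal read depth and calculate Bray–Curtis dissimilarities.
4. Describe the treatment effect with PERMANOVA, permuting tanks. Each tank contributes one independent sample, so the chance average of R² is 1/(20−1), or about 0.05. Report the measured R² beside this figure.
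5. Train the classifier with cross-validation, leaving out one dosed and one control tank at a time. Select taxa and tune thresholds using only the training tanks in each round.
6. Report sensitivity as the fraction of held-out dosed tanks called positive, and the false-alarm rate as the fraction of held-out controls called positive. Give confidence intervals, since ten tanks per class allow only coarse estimates.

The resulting figures describe detection at the end of a two-week exposure under these conditions, and the report should say so. The analyst should keep the proposed labels and train on all twenty tanks for the final model.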